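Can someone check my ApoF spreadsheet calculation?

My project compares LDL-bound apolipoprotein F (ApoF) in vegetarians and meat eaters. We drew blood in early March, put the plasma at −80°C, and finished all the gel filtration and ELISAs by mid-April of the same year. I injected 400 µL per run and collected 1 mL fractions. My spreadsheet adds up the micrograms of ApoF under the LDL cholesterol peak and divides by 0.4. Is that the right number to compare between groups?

**Best answer:** Yes, that gives LDL-bound ApoF in µg per mL of plasma, and you can go ahead with your comparison.

With frozen plasma, the thing to check is how long it sat before separation. ApoF gradually comes away from LDL at −80°C and turns up in fractions around 96 kDa. Expect roughly a fifth to have moved by six months, and most of it after long-term banking. Anyone working with samples that old has to measure the extra peak and count it toward LDL.

Your dates put storage at about six weeks at most. The distribution stays intact for at least two months, so your LDL fractions still represent what was on LDL at the draw. You have nothing to add back, and you shouldn't scale the values up.

Just make the routine checks. Your window should cover all of LDL without running into the HDL-associated ApoF at 470 kDa, and your amounts should allow for any ELISA dilution. Then compare the groups using one value per donor, and state the storage interval in your methods.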